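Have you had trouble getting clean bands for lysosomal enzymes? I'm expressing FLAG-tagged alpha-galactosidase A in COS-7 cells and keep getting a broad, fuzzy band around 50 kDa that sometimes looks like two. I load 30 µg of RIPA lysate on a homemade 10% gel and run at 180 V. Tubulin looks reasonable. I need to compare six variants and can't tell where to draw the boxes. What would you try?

The fuzziness is most likely glycosylation. Alpha-galactosidase A has three occupied N-glycan sites, and overexpression gives a mixture of glycoforms. The doublet may also reflect the roughly 50 kDa precursor and 46 kDa mature enzyme. Since tubulin looks reasonable, your gel is probably fine.

I'd treat the lysates with PNGase F. Denature 20 µg in 0.5% SDS and 40 mM DTT at 95 °C for 10 minutes, cool, then add reaction buffer and NP-40 to 1%, since SDS inhibits the enzyme. Digest with 1 µL for one to two hours at 37 °C. Try wild type first, beside a mock digest and untransfected lysate. Collapse to a sharp band in the low to mid 40s confirms glycosylation.

If it stays broad, load 5 to 10 µg, shorten the exposure and run at 120 V. A persistent doublet suggests incomplete digestion or proteolytic processing, so digest longer and use fresh protease inhibitors.

For quantification, draw identical boxes covering both bands, subtract local background and normalize to total protein, using unsaturated images from three independent transfections. This also works on your existing blots.

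If your FLAG is C-terminal, lysosomal trimming may remove it, so check with an antibody against the enzyme before ranking variants.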